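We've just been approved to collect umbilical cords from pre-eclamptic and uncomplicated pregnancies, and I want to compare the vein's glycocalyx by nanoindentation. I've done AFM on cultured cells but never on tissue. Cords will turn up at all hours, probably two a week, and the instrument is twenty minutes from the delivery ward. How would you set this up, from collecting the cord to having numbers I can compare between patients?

I'd measure fresh, unfixed vein within a fixed window. First, test control cords at 2, 12 and 24 hours to see whether overnight deliveries can wait.

Have staff refrigerate 10 cm of unclamped mid-cord in calcium-containing HEPES saline with 1% albumin, which supports the glycocalyx. Open the vein and glue it lumen up, keeping it wet.

Start with a 10 µm bead, a calibrated 0.01 to 0.03 N/m lever, 1 µm/s and 1 nN, at constant temperature. Collect about 100 curves in random grids on each of three pieces, and fit coat thickness with a brush model.

Bare patches fit as a short brush on a stiff cell, so pooling makes lost coverage look like thinning. Plot log thickness against log deep modulus. If two clusters appear, separate them with a Gaussian mixture; the long, soft one is covered. Validate using heparinase, which should reduce coverage, and confirm intact endothelium with CD31 staining.

Analyse blinded, reporting each patient's covered fraction and median thickness of covered sites only. Match gestation and delivery mode, record storage time, and size the study from pilot variability.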